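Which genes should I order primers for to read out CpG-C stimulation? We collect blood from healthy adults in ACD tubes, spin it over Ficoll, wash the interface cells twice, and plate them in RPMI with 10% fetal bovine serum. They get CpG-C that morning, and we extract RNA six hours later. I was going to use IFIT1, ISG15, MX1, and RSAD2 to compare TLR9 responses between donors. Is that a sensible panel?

Your Ficoll spin and washes mean that the CpG-C meets isolated mononuclear cells (PBMCs), so yes, an interferon panel is the right choice.

I would answer differently if you were stimulating the blood itself. In ACD whole blood diluted 1:1 and incubated for six hours, oligonucleotides such as CpG-C and ORN-8L can give mostly IL-1/NF-κB genes with little or no interferon, even though the small molecules R837 and R848 still induce it. Labs don't all agree on that, so pilot it if you ever drop the separation step. Your preparation removes nearly all the donor plasma, citrate, red cells, and granulocytes. It keeps the plasmacytoid dendritic cells, which make IFN-α in response to CpG-C and switch on your four genes in neighboring cells.

Run it the usual way.

1. Count the cells, check viability, and plate equal numbers of live cells. Keep the delay after the draw short and consistent.

2. Titrate CpG-C around the supplier's recommended concentration on your first few donors. Confirm that the panel responds, then fix one dose.

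3. Give each donor an unstimulated well, an R848 well to show that the cells can produce interferon, and a recombinant IFN-α well to show that they can respond to it.

4. Harvest at six hours and measure your targets alongside stable reference genes.

5. Subtract the reference Ct from the target Ct to get ΔCt, then subtract that donor's unstimulated ΔCt to get ΔΔCt. With efficient primers, fold induction is 2^(−ΔΔCt).

6. Record the percentage of the panel induced at least twofold. Use the fold changes themselves to compare donors, since many may pass on all four genes.

If CpG-C gives nothing while both controls work, look first at its dose and the stock. Go ahead and order the primers you listed.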